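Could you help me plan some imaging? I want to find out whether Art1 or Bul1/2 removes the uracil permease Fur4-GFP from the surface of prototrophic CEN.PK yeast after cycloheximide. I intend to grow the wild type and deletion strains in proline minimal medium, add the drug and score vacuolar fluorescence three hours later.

Add ammonium cultures, because proline alone could hide a requirement. For Can1 in Σ1278b, this response needs Bul1/2 but not Art1 on substrate-free ammonium medium, while limited evidence suggests it needs neither on proline.

Omit uracil, your transporter's substrate. First compare wild-type and art1Δ bul1Δ bul2Δ cells on both nitrogen sources, with and without cycloheximide. Wherever the mutant still responds, report these adaptors as not required in that medium, and test Rsp5 and other arrestins. Wherever only the wild type responds, compare art1Δ with bul1Δ bul2Δ, and name that medium in your conclusion.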